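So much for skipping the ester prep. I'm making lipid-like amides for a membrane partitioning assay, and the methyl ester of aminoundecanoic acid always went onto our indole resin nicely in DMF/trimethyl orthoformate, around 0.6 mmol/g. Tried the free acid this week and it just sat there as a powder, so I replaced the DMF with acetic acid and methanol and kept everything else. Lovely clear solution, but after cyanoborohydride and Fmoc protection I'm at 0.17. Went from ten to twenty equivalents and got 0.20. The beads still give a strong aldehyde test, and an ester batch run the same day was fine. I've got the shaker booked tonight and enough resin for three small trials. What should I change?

My best bet is the orthoformate. It works in DMF, but in acetic acid/methanol, 3 Å molecular sieves can give roughly threefold higher loading. The reason is uncertain and the gain may vary with chain length, so check by Fmoc release.

Tonight, preswell three portions. For the first, per 150 mg of resin, dissolve twenty equivalents in 7.5 mL of glacial acetic acid and add 5 mL of dry methanol and 5 g of sieve beads, omitting orthoformate. Shake at 37 °C for 18 hours. Decant the suspension from the sieves, rinsing them with the supernatant, then add 30 equivalents of cyanoborohydride in 2.5 mL of methanol for 18 hours at room temperature. Wash out sieve dust with methanol.

For the second, avoid acid altogether. Warm the amino acid in dry DMF with about two equivalents of bis(trimethylsilyl)acetamide per amino acid until dissolved, cool, and add orthoformate. The temporary silyl groups come off during reduction and washing.

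For the third, make the salt with just under one equivalent of methanolic tetrabutylammonium hydroxide, dry by evaporating from toluene, and use DMF/orthoformate.

Shake these two overnight with five to ten equivalents, then reduce with fresh cyanoborohydride in THF containing a little methanol and acetic acid. Vent all three reductions in the hood because hydrogen and HCN can form. Protect with Fmoc-OSu, since Fmoc-Cl can activate the free acid.

Polystyrene also swells poorly in methanol and acetic acid, so compare bed volumes after 20 minutes in your old and new solvents. If it shrinks and sieves don't help, dilute with THF as far as the solution stays clear.

If none approaches 0.5 mmol/g, load the methyl ester and hydrolyze it on resin with LiOH in THF/water before Fmoc protection.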